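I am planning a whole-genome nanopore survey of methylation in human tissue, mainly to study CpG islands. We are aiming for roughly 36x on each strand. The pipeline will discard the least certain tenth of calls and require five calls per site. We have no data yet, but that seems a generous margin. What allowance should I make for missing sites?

Budget for losing about 10% of island sites beyond ordinary coverage gaps. Uncertain calls pile up at particular sites, apparently mostly unmethylated ones, so mean depth understates the loss and the survivors may overstate methylation. Extra depth may help little. This allowance rests on thin evidence, so check it on your first run. With one genome-wide threshold, count sites having at least five calls before filtering but fewer afterward, and divide by all sites in that context. Do this separately for islands, promoters and GC bins, and calculate power from the passing counts.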